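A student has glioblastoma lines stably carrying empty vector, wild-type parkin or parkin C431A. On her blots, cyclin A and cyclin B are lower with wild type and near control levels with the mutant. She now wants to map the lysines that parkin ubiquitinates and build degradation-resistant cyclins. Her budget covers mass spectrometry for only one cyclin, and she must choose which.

**1. Her only evidence for degradation is a catalytic-cysteine mutant of a ligase that also represses transcription. Why does that matter?**

Mutating this cysteine can disable both activities, so she could be mapping a protein that parkin never ubiquitinates. C431S can lose repression, and C431A cannot be assumed safer.

**2. What should she do before choosing?**

She should fuse a nuclear export signal (NES) to the N terminus of intact parkin, confirm nuclear depletion, and titrate wild type (WT) to match its abundance. She then measures both mRNAs and proteins against empty vector (EV), calculating R = (EV − NES)/(EV − WT) from normalized bands. The approach has limited validation, so she must check that the fusion loses mRNA repression.

**3. Which cyclin should she send?**

She should favor one whose protein still falls while its mRNA recovers, with R near or above one, after corroborating by co-immunoprecipitation and half-life measurement. Recovery of both protein and mRNA, with R near zero, supports repression, although export would also remove any nuclear degradation.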